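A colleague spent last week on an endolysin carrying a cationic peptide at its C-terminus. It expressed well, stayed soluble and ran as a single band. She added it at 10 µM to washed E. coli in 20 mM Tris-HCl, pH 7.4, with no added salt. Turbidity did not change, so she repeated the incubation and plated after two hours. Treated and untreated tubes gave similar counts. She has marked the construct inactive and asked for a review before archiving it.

The plating was sensible, but both tests used the same buffer, so the second could simply repeat the first one's error. A fusion can appear inert in salt-free Tris at pH 7.4 yet kill by several logs in HEPES at that pH, or in slightly more alkaline Tris. Two hours may also be too short. The evidence is narrow and the mechanism unknown, so she must check her own protein.

She should split washed cells, about a million CFU/mL, among 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0, adjusted at 37°C. Each condition needs a control receiving an equal volume of enzyme storage buffer, with minimal salt carryover. She should incubate at 37°C, then neutralize and plate samples at 0, 1, 3, 6 and 12 hours. Log reduction is log10(control CFU/treated CFU) for the same buffer, pH and time, excluding conditions where controls die.

A reduction meeting a preset threshold, say one log, in three independent cultures makes the construct conditionally active. If everything stays negative, she can archive it, listing the conditions tested.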